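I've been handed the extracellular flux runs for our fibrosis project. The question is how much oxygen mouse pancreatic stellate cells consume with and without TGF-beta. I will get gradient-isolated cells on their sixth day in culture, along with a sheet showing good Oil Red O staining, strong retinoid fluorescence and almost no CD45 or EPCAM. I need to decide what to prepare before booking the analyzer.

The instrument sums every cell in a well, and nothing on that sheet excludes mesothelium. It might be a third of my cells, though that estimate is weakly supported and I need my own.

I'll stain spare day-six wells for mesothelial GPM6A and fibroblast SCA1, divide each count by total nuclei, and compare Msln and Upk1b with Dpt by qPCR. If mesothelium is appreciable, I'll sort for SCA1 within the retinoid-positive, F4/80-negative population and repeat both tests. Only then can I attribute the respiration to stellate cells.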